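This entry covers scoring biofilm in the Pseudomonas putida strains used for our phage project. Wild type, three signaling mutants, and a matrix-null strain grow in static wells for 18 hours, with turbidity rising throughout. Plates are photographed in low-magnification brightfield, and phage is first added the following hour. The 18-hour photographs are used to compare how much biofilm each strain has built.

1. Check when the images were taken. Substantial lysis can make matrix-deficient strains form large aggregates that pass for biofilm. These photographs show growing cultures before infection, so ordinary thresholding is appropriate.
2. Invert the images and subtract background, so that lighting does not affect scores.
3. Apply one fixed threshold to all wells, so that strains remain comparable.
4. Keep large objects, because an upper size limit would only risk discarding real colonies.
5. Sum intensity within the mask and compare replicates, since this reflects both colony area and density.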